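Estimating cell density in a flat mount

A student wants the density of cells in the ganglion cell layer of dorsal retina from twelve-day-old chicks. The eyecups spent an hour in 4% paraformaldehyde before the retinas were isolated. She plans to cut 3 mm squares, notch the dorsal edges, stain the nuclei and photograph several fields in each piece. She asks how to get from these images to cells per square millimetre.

Each count arises from nuclei held in place within a known area. A field of area A at density D contains about N = D × A nuclei, so D = N/A. Outline would matter if this were living chick retina, where corners tend to trigger spreading depression that suppresses light responses. Recordings therefore call for rounded pieces that have never folded. These retinas were fixed before the squares were cut, so they cannot carry such a wave. She should keep her notched squares, count flat fields away from the cut edges, and divide by the area counted.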